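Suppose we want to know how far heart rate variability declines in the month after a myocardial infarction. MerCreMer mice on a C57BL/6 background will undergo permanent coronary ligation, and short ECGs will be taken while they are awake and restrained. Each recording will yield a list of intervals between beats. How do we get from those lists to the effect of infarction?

For N intervals RRᵢ with mean m:

SDRR = √[Σ(RRᵢ − m)²/(N − 1)]

RMSSD = √[Σ(RRᵢ₊₁ − RRᵢ)²/(N − 1)]

Both reflect autonomic input, which depends on the mouse line as well as the injury. The fractional fall, F = 1 − (infarcted mean/control mean), therefore belongs to a particular line.

In restrained homozygous C57BL/6 MerCreMer mice, F is near zero, possibly because high sympathetic and low vagal tone mask the change. In their heterozygous C57BL/6 × 129/Sv hybrids, it is roughly 0.6–0.8 against unoperated controls. That includes any surgical effect, so isolating infarction requires shams.

It follows that the default strain can waste an entire cohort. Since results differ between labs, first estimate F in your own infarcted and sham C57BL/6 mice from ten-minute ECGs on day 7. If it is clearly positive, keep them. If not, despite confirmed infarcts and adequate numbers, try a sham-controlled pilot in C57BL/6 × 129 F1 hybrids. About half survive infarction, so n survivors require 2n to 2.5n ligations. Commit to the strain that gives a clear fall with acceptable survival.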